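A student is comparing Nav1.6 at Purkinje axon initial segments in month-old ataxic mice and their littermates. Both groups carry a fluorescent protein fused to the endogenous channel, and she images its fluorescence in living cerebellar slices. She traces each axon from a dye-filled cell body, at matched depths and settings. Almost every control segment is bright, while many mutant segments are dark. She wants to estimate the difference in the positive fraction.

Most people would first count the bright segments, divide by the number examined and compare animals. To see whether that works, consider how a segment comes to be counted.

Let p be the fraction containing the channel and d the chance of detecting it when present. With negligible false positives, the expected observed fraction is f = p × d. Therefore:

f(mutant) / f(control) = [p(mutant) / p(control)] × [d(mutant) / d(control)].

The count reflects biology when the last factor is close to one. In immunostained tissue, paraformaldehyde or a weak antibody can lower d unequally between genotypes. An apparent deficit then needs restaining with glyoxal fixation and a better antibody.

Here the light comes from the channel's own tag in living tissue. No epitope has been fixed and no antibody has to bind, so that source of unequal detection is absent. Imaging is matched, and the dye identifies axons independently of the channel.

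She should go ahead and score blind, calculate 100 × bright segments / traced segments for each mouse, and report the group difference with a confidence interval, treating mice as the replicates.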